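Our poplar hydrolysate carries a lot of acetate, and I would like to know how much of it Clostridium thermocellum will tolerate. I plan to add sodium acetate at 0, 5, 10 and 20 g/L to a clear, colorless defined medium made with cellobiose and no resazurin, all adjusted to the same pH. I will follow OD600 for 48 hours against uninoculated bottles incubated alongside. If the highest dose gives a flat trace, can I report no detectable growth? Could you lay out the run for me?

The usual approach is to blank against uninoculated medium and take a flat trace as no growth, and its flaw is that the culture's background color has to stay the same as the blank's. In poplar hydrolysate medium, C. thermocellum can lighten the liquid enough to read below the blank, to judge from negative readings and visible fading rather than measured color. Lost color can then cancel the turbidity of new cells.

Your bottles, however, hold acetate in a colorless medium, with neither hydrolysate nor resazurin. Whether the fading comes from cells degrading colored compounds or from a pH or redox shift, it needs something colored to act on, and you have nothing of the kind. The ordinary blank is right for this experiment.

1. Prepare three anaerobic culture bottles and one uninoculated bottle at each acetate concentration, all from one batch of medium.
2. Inoculate the culture bottles with equal volumes of one actively growing preculture raised in the same medium without added acetate.
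3. Incubate cultures and blanks together at your usual growth temperature.
4. At time zero and every few hours afterward, mix and sample each bottle. Zero the instrument on the blank for that concentration and read the cultures at 600 nm.
5. Dilute any sample above the instrument's linear range with matching medium, and multiply its reading by the dilution factor.
6. Plot OD600 against time, and take each growth rate from the slope of ln(OD600) during exponential growth.
7. Compare the rates and highest densities with those of the bottles that received no acetate.

Report the highest dose at which OD rises as the highest tested dose that permits growth. If the 20 g/L bottles stay flat while the controls grow, report no detectable growth at that dose within 48 hours.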